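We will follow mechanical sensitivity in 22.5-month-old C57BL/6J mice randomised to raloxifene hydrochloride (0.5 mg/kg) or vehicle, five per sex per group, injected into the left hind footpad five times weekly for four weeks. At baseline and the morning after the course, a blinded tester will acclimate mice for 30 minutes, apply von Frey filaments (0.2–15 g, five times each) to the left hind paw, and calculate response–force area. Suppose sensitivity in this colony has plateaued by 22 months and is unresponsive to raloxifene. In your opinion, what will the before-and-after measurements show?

Let's write down what separates our two measurements. The mice are a month older, but we are assuming sensitivity has plateaued. Half have received raloxifene, but we are assuming it does nothing. That suggests flat lines, until we look at the paw. At baseline we test an untouched footpad, and at the end we test one that has been punctured and distended twenty times, most recently the day before.

How much would that matter? A mouse footpad is tiny, so our filaments land on or beside the injected tissue. Needle injury and fluid distension provoke inflammation that sensitises nociceptors, and any cosolvent needed for poorly soluble raloxifene may add irritation. One small injection might settle quickly, but near-daily injections leave little recovery time, especially in old skin. We only need a few more withdrawals at the light and middle forces to raise the area, so an appreciable effect is likely.

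Could something push the other way? Scarring or nerve damage could dull the paw, and familiarity with handling could reduce responses. But two test sessions a month apart offer little habituation to the filaments, and the morning after an injection we would expect tenderness to outweigh numbness. Does the vehicle group cancel the injury? It does for the comparison between groups, provided the formulations match, but it cannot remove it from either group's change from baseline.

So we should expect both groups to become more sensitive by a similar amount, with the response–force curve shifting left and the area under it rising, although we cannot predict the size. That would reflect injection injury, and could easily be mistaken for continued ageing that raloxifene failed to prevent. To separate these, we should add uninjected age-matched mice and test the right paw too, or dose at a distant subcutaneous site if local delivery is unnecessary.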